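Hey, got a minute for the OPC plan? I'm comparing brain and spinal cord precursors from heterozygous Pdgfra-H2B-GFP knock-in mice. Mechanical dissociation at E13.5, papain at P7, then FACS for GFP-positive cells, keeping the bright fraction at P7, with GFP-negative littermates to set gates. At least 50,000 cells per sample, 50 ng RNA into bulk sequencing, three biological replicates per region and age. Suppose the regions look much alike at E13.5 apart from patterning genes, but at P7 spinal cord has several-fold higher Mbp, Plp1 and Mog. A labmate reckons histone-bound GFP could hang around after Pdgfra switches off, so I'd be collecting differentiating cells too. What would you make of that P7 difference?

Your labmate's idea comes down to two clocks. A precursor can shut down Pdgfra and turn on myelin genes within roughly one to three days. H2B-GFP sits in chromatin, lasts for weeks in nondividing cells, and is lost mainly by dilution at division. Differentiating cells stop dividing, so they can stay as bright as cycling precursors, or brighter. Your bright gate may remove older, dimmer oligodendrocytes, but it won't reliably exclude new ones, and GFP-negative littermates only define background.

The regions are also on different schedules. At P7, spinal cord is myelinating vigorously while much of the brain is just starting, so the cord sort should carry more of these cells. At E13.5 there is hardly any differentiation in either, so that similarity offers no reassurance.

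It wouldn't take many cells. Suppose, roughly, that differentiating cells carry 100 times the precursor level of these transcripts. If they make up 1% of the brain sort and 10% of the cord sort, you get about 2 versus 11 times baseline, a fivefold difference with identical precursors. Collecting 50,000 cells in triplicate would just reproduce that mixture precisely. Mog is especially telling because it normally comes on well after Pdgfra goes off.

Myelin debris could also carry RNA into the cord sample, particularly Mbp. Washing and sorting should reduce that, so I'd rank it second, though it pushes in the same direction.

I'd read the P7 difference as most likely more differentiating oligodendrocytes in the cord's GFP-positive pool, and I wouldn't claim an intrinsic precursor difference from it. Add surface PDGFRα staining, after checking that the epitope survives your papain, and compare GFP-positive, PDGFRα-positive cells, ideally excluding O1-positive ones. Alternatively, use single-cell sequencing or in situ staining to see whether Mog and high Plp1 sit in GFP-positive, Pdgfra-negative cells. I expect much of the gap to disappear when you compare precursors alone.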